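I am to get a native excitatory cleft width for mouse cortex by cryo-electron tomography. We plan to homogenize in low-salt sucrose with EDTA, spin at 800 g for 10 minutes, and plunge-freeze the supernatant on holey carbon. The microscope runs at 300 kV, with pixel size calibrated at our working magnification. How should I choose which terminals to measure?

Scale error is the obvious worry, but the calibration covers that.

I am less comfortable about measuring a gap between two parts after tearing them from their surroundings. Finding them still joined tells me that some links survive. It doesn't tell me that those links hold the original distance, so a convincing specimen could have the wrong dimensions.

My two parts are the synaptic membranes, and homogenization will leave some terminals with a sealed postsynaptic compartment and others with just an open patch. In rat hippocampus, the open kind can have clefts of about 40 nm, against 31 nm in intact synapses, while the sealed kind stays near 32 nm. Different adhesion molecules may survive, though that is untested. The evidence is thin, and for mouse cortex I can only suspect the same. If it holds, choosing thin, clear, open profiles could put me 30% high.

So a handsome postsynaptic density won't be my criterion. Before measuring, I'll follow each postsynaptic membrane through the volume and mark it sealed, open or uncertain. I'll report the classes separately and see whether the open-minus-sealed difference repeats across preparations. The native estimate will come from sealed terminals, provided they agree with intact cortical synapses measured between the same landmarks.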